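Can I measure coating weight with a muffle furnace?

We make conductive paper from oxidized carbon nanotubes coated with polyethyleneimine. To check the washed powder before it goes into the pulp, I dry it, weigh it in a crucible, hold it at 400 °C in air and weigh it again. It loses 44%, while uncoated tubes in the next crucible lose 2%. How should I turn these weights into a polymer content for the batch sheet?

Best answer: Those weights alone cannot give it. Once coated with polyamine, tubes can apparently burn at temperatures they would otherwise survive. Your second crucible misses this, so subtraction might double or triple the true loading.

Send thoroughly washed, dry product, uncoated tubes and your polymer for nitrogen elemental analysis. Then enter 100 × (N_product − N_tubes)/(N_polymer − N_tubes) as the polymer percentage.

The evidence for premature burning is indirect, but a result far below 42% would point to it in your furnace. Meanwhile, record only "mass lost on heating."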